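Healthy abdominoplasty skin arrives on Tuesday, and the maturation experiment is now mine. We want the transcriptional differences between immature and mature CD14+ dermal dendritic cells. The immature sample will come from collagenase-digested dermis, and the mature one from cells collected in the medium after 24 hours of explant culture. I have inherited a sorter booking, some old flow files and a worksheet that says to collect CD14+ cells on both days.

The worksheet needs one essential change: I must collect CD14+CD1c+ cells on both days. Even without autofluorescent cells, the digest's CD14+ gate holds CD1c− macrophages alongside CD1c+ dendritic cells, and essentially only the latter emigrate. Were half my digest RNA from macrophages, unchanged dendritic-specific genes would appear to double and macrophage genes would appear to collapse. Dumping CD1c+ events as contaminants would throw away the very cells I want.

My procedure will be as follows.

1. I will digest with a type IV collagenase tested for sparing my markers.
2. I will gate live CD45+HLA-DR+CD3−CD19− singlets, then remove autofluorescent macrophages and XCR1+ cDC1.
3. On a plot of CD14 against CD1c, I will sort the double positives, leaving out CD14−CD1c+ cDC2.
4. Each preparation gets its own fluorescence-minus-one controls. CD1c slips a little in culture, so dim positives count.
5. I will save the digest's CD14+CD1c− cells as a macrophage reference, and pilot the yield of the scarce double positives.

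Fresh targets should be CLEC5A-high, lack surface DC-SIGN and carry less Siglec-1 than macrophages. Several lectins are lower on emigrants, so lectins stay out of my gates. CD80 and CD86 serve only to confirm maturation, and surface CD83 may remain negative.

The evidence for macrophage retention and CD1c stability is thin, and findings vary between labs. I will therefore digest the spent dermis, checking that CD1c− cells remain there and are rare in the medium. I will also culture both sorted subsets for 24 hours to see whether the negatives gain CD1c. If my downregulated genes resemble the macrophage reference, I will suspect contamination.

The write-up must note that digestion can induce maturation transcripts and shrink the contrast, that other culture effects remain mixed in with maturation, and that inflamed skin may behave differently.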